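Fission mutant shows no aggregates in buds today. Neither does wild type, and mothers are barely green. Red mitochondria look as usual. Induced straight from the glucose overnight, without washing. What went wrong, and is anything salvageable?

Almost certainly the reporter never induced properly, assuming it is on a GAL promoter. Carried-over glucose represses GAL even with plenty of galactose present, and cells from a glucose overnight take hours to respond even after washing. Faint mothers in both strains, with normal red mitochondria, fit that well. Today's empty buds tell you nothing about inheritance, because there was hardly anything to inherit.

The cells are still usable. Spin them down, wash twice in sugar-free medium, and resuspend at an OD600 of about 0.3 in medium with 2% raffinose and 2% galactose. Check hourly, expecting signal to take perhaps three to six hours. That will confirm the reporter works, but I wouldn't pool the numbers with other runs, since the strains may escape repression at different rates. Today's red images may still serve for morphology.

For the proper repeat:

1. Grow both strains overnight in 2% raffinose, keeping any plasmid selection. Set up two or three dilutions so that one is still in log phase in the morning.
2. Dilute to an OD600 of about 0.2 and grow to about 0.5.
3. Add galactose to 2% for your usual induction time, keeping an uninduced sample for background.
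4. Confirm that wild-type mothers have clear green foci before starting any chase or scoring.

If the strains grow poorly on raffinose, use log-phase glucose cultures, wash twice and allow a longer induction.

Should the washed cells stay dark by tomorrow, image a previously good green sample at the same settings. If that is dim too, check the light source and filters. If it is bright, make fresh filter-sterilized galactose, check that the base medium doesn't already contain glucose, and restreak from frozen stocks on selection.

Start the raffinose cultures tonight whatever the rescue shows, and you will have lost only a day.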